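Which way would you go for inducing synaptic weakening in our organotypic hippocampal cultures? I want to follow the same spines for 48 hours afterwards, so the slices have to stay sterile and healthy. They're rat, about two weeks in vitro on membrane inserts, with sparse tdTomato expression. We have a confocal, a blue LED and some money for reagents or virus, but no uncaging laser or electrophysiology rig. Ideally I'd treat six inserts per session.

I'd use bath NMDA, which is cheap, needs no virus and treats six inserts easily. In the hood, move inserts into warm, equilibrated medium containing 20 µM sterile filtered NMDA, adding about 1 mL on top so it reaches the tissue promptly. After three minutes, rinse three times, remove the liquid on top and return them to their saved conditioned medium. Stagger inserts to keep the timing exact.

Pilot 20 and 40 µM first, checking for persistent dendritic beading and propidium iodide uptake at 24 hours. Then run three treated and three sham inserts per session, adding a 50 µM D-AP5 plus NMDA control once it works.

Take two baseline stacks, then image at 1, 24 and 48 hours with minimal laser power, keeping sessions short, warm and in a sterile dish. A low magnification map of each neuron makes finding the same spines much easier. Shrinkage and loss are only proxies for weakening, so support them with surface GluA1 staining in sister slices or borrowed recording time.

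If NMDA proves toxic or you want mGluR LTD, use 50 µM (S)-DHPG for five to ten minutes. Optogenetics is better if you need pathway specificity: express ChR2 in CA3 for about two weeks and deliver 900 pulses at 1 Hz. However, it is hard to calibrate without recordings, and you won't know which spines were stimulated.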